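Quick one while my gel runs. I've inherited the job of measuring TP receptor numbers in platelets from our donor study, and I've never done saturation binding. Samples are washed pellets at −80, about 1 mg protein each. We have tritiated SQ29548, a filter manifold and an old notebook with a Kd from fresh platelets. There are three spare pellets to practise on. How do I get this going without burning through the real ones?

Use the spares to establish Kd in frozen material, then measure donors at one near-saturating concentration. Disrupting cells can weaken prostanoid receptor affinity tenfold or more, though this varies between labs and needs checking in platelets.

With the first, prepare membranes and check protein linearity (25 to 200 µg) and equilibration, starting with 30 to 60 minutes at 25°C, pH 7.4. Keep binding below 10% of added counts. Filter through presoaked GF/C with three quick, ice-cold washes.

On the second, run six concentrations spanning roughly 0.3 to 100 times the notebook Kd, with duplicate totals and single nonspecific tubes containing unlabelled TP antagonist (10 µM, or 100-fold excess if higher). Recentre on the third and confirm a plateau. At 40 µg per tube, each curve takes 720 µg, so pool them if recovery or counts are poor.

For donors, run triplicate totals and nonspecifics at five times your measured Kd, multiplying specific binding by 1.2 for Bmax. If affinity could differ between groups, use short curves instead.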